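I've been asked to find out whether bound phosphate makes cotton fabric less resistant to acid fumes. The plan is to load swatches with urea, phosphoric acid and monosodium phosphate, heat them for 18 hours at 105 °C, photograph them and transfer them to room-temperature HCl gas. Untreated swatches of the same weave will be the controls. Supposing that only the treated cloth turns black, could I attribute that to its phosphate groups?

My two groups would differ in the intended modification and also in anything the treatment leaves behind. Whenever a material is tested without cleanup, leftovers can produce a response that gets credited to the material itself. Dryness doesn't exclude them, since decomposition can lag far behind evaporation.

After 18 hours, my swatches could well still hold plenty of urea, depending on their loading and thickness. Unwashed cellulose at that stage goes irreversibly black almost on contact with HCl gas, probably because of urea or what it breaks into. Fully cured cellulose carries phosphate too, yet darkens only slightly. I could therefore condemn the finish when I had merely interrupted the cure, and a white swatch in the photograph would be no defence.

I need to complete the cure before asking about resistance. I'll record each swatch's initial dry solids and urea loading, then heat at 105 °C with ventilation for roughly two to three days. I'll stop when its weight nearly settles, close to the solids minus the urea. An offcut will go into the gas first, and if it blackens, the swatches get more oven time.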